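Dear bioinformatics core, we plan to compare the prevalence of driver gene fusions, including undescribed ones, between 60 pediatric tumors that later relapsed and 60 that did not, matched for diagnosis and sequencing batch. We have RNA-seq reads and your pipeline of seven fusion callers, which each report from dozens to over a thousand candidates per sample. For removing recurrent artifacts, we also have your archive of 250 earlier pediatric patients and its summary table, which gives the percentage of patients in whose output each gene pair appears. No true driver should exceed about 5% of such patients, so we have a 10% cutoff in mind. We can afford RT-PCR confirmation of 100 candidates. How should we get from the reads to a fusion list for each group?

Seven callers across 120 tumors could produce around a hundred thousand calls, against fewer than one RT-PCR per tumor. Most selection must therefore be computational. Keeping only known fusions would lose undescribed drivers, so agreement among callers is the natural first filter. Read-through transcripts and paralog misalignments can fool several callers together, which makes the archive useful too.

Sampling noise is unlikely to push a driver over the cutoff. A 5% driver should occur in about 12 or 13 of 250 patients, give or take three or four, whereas exclusion requires more than 25. Batch and diagnosis are also poor candidates for a false group difference, since both are matched.

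The weaker step is equating patients who carry a fusion with patients whose output mentions it. As described, the table requires only an appearance. If each caller falsely reported a particular pair in 1% of patients, roughly independently, about 7% of noncarriers would list it. A real 5% driver would then appear in over 11% and be deleted, even from tumors where all seven callers support it strongly. Those error rates are illustrative, but highly expressed or repetitive partners make the risk plausible. Matching would not help, because the driver would vanish from both groups, and RT-PCR of survivors would never reveal the loss.

Requiring three callers would nearly eliminate that scattered background, although correlated errors would leave some. Artifacts that regularly win agreement would still be frequent and still be removed. The 10% cutoff is therefore reasonable once it counts calls of the same quality as those being filtered.

The plan, with fair confidence, is to harmonize gene names, retain fusions supported by at least three callers with junction-spanning reads, and rebuild the archive frequencies from the individual patient outputs under that same rule. Apply the 10% cutoff to those rebuilt frequencies in place of the summary table. Rank survivors by read support, reading frame and retained domains with relapse status hidden, spend the 100 assays mainly on undescribed candidates, and then count carriers in each group.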